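Immunostaining EGFP and dsRed together can make cells that carry only EGFP look double-positive. This happens in fixed mouse cortical cultures with one combination of goat anti-EGFP and rabbit anti-RFP. The error runs one way: EGFP cells stain for both reporters, while dsRed cells stay red-only, so clean red-only cells do not show that the stain is specific. Counting the overlap as usual reports co-expression that does not exist. The likely explanation is that the anti-RFP binds EGFP, although a cross-reacting secondary antibody is also possible. Any experiment that uses antibodies to decide whether a green cell also carries a red reporter calls for a check. Be especially alert when nearly every green cell is red, even if you expected that, as after co-electroporation.

1. Before counting, stain EGFP-only and dsRed-only samples with your full antibody set, and image them at your experimental settings. Red signal in the EGFP-only cells means that you cannot take overlap as evidence of co-expression.

2. If the EGFP-only cells are red, switch to a different antibody combination. A combination that does not cross-react removes the false double labeling, and each population then shows only its own reporter. Replacing the anti-RFP alone is not known to be enough, so repeat the check on the whole new set, then restain and recount.

3. If you have no other antibodies, the first thing to try is imaging native dsRed fluorescence in spare samples without red immunostaining. Put this alternative through the same check, and confirm that dim dsRed cells remain detectable.

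4. If each cell can carry only one reporter, as when populations are transfected separately and then mixed, keeping the original stain is workable, though not known to be as accurate as a clean one. Score every green cell as EGFP-expressing, whatever its red signal, and score red-only cells as dsRed-expressing. This rule cannot measure co-expression.

The artifact does not affect every antibody combination. Whether it extends to other anti-RFP products, tissue sections or related reporters such as mCherry, tdTomato and Venus is uncertain, so run the same check in those settings with your own reporters. If green-only controls stay free of red and red-only controls are detected cleanly, count the overlap. If the green-only controls turn red, change the antibody combination before you report co-expression.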